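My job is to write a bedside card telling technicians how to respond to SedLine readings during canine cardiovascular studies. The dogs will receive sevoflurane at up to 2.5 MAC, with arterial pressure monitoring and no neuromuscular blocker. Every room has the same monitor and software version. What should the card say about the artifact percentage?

Differences between machines would normally complicate a shared card, but ours are identical. The harder part is attaching one action to a warning that could have opposite causes. A detector may complain when interference swamps a signal, and also when the signal itself dies away, so the natural correction for one can worsen the other.

A technician could read high artifact as a dog stirring and turn up the vaporizer, when the cortex is already nearly silent and pressure may be low.

The card must therefore say that SedLine sometimes flags heavy suppression as artifact in a motionless dog, and that low artifact doesn't rule out heavy suppression. Before changing the dose or dismissing a reading, staff should look at the raw trace, suppression ratio and muscle activity. I'll give them three branches. If muscle activity is high, look for movement and assess the dog. If impedance is poor, fix the electrode. If the trace is nearly flat with quiet muscles and acceptable impedance, check anesthetic dose and blood pressure at once, whatever the artifact number says.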